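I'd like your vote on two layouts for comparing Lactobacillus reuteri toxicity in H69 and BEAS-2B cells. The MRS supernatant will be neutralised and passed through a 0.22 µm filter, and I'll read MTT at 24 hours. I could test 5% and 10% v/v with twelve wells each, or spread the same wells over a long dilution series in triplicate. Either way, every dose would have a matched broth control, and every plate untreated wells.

Most people would first ask whether live bacteria might reduce the MTT themselves, but your filter removes them. What matters more is that the first layout stakes everything on two strong exposures. Push any preparation past what it can endure and it stops working for reasons unrelated to your question, which inflates the apparent effect. Electrophysiologists meet this with endothelin-1, which at high doses squeezes the vessels in a brain slice. Spikes disappear, probably through tissue movement, and the neurons seem more inhibited than they are.

For you, the limit is set by MRS. Expect BEAS-2B to lose about half its signal at 3% broth alone, although H69 needs some ten times that. Both high doses would make the supernatant look fiercely toxic to bronchial cells. Their matched controls would be badly damaged too, and twelve wells won't make that ratio meaningful.

Take the dilution series. Start with 80 µL in 1,920 µL of cell medium and halve six times, covering 4% to 0.0625%, for both supernatant and pH-matched broth. Give H69 these low doses too, even if you add higher ones. Mark the highest broth concentration at which each line stays near 90% of untreated, allowing that it may be under 1% for BEAS-2B. Then compare supernatant-to-broth ratios only up to the lower of those two limits.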